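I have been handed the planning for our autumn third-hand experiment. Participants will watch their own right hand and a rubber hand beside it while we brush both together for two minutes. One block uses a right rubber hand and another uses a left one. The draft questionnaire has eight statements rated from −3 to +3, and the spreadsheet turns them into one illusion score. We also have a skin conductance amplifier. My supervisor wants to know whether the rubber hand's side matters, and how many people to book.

First I need to ask what the left hand should do to each statement. It should feel less like part of the body. But people will still see both hands brushed in time, and they may feel touch on both about as strongly as before. The spreadsheet would therefore mix items that move with items that mostly add noise. That could take me from about four chances in five of detecting the effect to less than even.

So I will keep four scores: rubber-hand ownership, owning two hands, duplicated touch and real-hand disownership. I predict that the first two will fall with the left hand, while touch changes little. Rubber-hand ownership will be primary. It needs a neutral statement such as "The rubber hand felt like mine," since anyone looking at a left hand could deny having two right hands.

I will counterbalance the blocks and compute each person's right-minus-left ownership difference, D. My paired test is t = mean(D)/(SD(D)/√n), with n − 1 degrees of freedom. Touch gets a secondary analysis. If it stays high, I must not conclude that the left hand was owned or that the control failed.

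Can I then say the two experiences come apart? Only if I subtract each person's touch difference from D and find that the mean differs from zero. Calling touch unchanged also requires its 90% confidence interval to fit within equivalence bounds set beforehand. The evidence for preserved touch is slim, so a small drop would not surprise me.

Side is a subtler manipulation than brushing out of time. Planning on a standardized paired effect near 0.6 means about 25 people. I also want to compare skin conductance when each rubber hand is threatened, and that weaker effect needs about 50. I will book 50, subject to a pilot.

Finally, I will compare ratings of simultaneous and alternating touch, and check that the real hand still feels owned.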